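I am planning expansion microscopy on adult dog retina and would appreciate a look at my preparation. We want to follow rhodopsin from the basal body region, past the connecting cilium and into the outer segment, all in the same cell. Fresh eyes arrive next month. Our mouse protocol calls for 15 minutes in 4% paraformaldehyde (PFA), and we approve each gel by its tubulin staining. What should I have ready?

Have two fixatives ready. After removing the cornea, lens and vitreous, **give the eyecup 3 hours in 4% PFA, then 24 hours in 2% PFA.** Fifteen minutes leaves dog outer segments broken and unevenly swollen, yet the cilium looks normal, so your tubulin check would pass. Longer fixation preserves them better without detectably reducing expansion or shifting ciliary proteins.

Next, take 5 mm punches and peel the retina from the pigment epithelium. Anchor overnight at 37°C in 2% acrylamide with 1.4% formaldehyde. Infiltrate with initiator-free monomer for 90 minutes, then gel with initiators for 45 minutes on ice and 60 minutes at 37°C. Denature in SDS buffer for the full 90 minutes at 95°C, expand and stain.

Judge preservation with rhodopsin and cone arrestin against an unexpanded section. Separately, divide final gel diameter by initial diameter, expecting about 4.2. Confirm that centrin sits inside the axoneme and CEP290 outside. The evidence is limited and the shortest adequate fixation is unknown, so run these checks on your first eye.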